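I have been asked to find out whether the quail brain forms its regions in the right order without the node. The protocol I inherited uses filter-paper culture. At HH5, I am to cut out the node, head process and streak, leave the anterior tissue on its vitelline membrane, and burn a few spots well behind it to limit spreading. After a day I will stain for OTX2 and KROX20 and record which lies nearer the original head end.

My readout assumes that the tissue stays put, but this cut leaves a slot through the neural plate. In loosely confined chick explants, the halves fold separately, collide and protrude backwards into that gap. OTX2 often ends up behind KROX20 through movement alone, which I could mistake for a polarity defect.

So I need both a closed slot and tight confinement. After clearing yolk and saline, I will push the edges together with an eyelash knife. Then I will burn small spots in the membrane with a soldering iron at about 250°C, close to the explant and all the way around, because extraembryonic tissue spreads wherever it has room. I will confirm contact, record orientation and incubate for about 24 hours.

The support for this is only example movies and stains in chick, so I will film quail pilots and find a burn distance that holds the seam without scorching. I also need tightly confined intact embryos, stage-matched explants retaining the node, and a CHORDIN co-stain so that I can analyse explants with node tissue separately.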